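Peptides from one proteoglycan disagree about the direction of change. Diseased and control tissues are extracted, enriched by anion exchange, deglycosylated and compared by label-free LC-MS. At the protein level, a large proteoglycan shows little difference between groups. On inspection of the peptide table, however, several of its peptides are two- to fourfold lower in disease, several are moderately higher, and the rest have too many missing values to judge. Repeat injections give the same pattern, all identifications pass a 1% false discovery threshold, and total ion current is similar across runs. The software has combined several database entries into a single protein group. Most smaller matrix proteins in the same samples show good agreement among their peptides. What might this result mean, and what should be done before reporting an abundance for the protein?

The likeliest meaning is that disease changes which forms of the proteoglycan are present, and the protein average cancels the opposing changes. Proteolysis is my first choice, because the high-salt eluate keeps fragments carrying glycosaminoglycans and largely loses the others. In cleaved versican or aggrecan, N-terminal G1 peptides can therefore fall even when G1 is abundant in the tissue, while C-terminal G3 peptides may hold steady or rise. Alternative splicing comes next, followed by peptides shared between different genes in the group. Altered glycosylation can also shift individual peptides. Don't report a single abundance yet.

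First, map every peptide onto each grouped entry and plot fold change against position, marking domains, alternative exons and known cleavage sites. A step at a cleavage site suggests proteolysis, while changes following exon boundaries suggest splicing. If the disagreement follows shared peptides, regroup using unique ones. If it is scattered, inspect the chromatograms and set aside peptides with interference, modifications or missed cleavages.

Check that the pattern holds across biological replicates without imputation, since repeat injections establish only instrument precision. Note whether missing values cluster in one group, which may reflect real loss.

Then measure two or three peptides per region by PRM, ideally with heavy standards, in crude extract, flow-through, early salt fractions and high-salt eluate. Confirm cleavage with a semi-tryptic search or domain-specific blots, and splicing with isoform-specific RT-qPCR.

If the regions still disagree, report each separately. Without crude extract measurements, describe the results as changes in the enriched fraction, because they may not reflect tissue abundance.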